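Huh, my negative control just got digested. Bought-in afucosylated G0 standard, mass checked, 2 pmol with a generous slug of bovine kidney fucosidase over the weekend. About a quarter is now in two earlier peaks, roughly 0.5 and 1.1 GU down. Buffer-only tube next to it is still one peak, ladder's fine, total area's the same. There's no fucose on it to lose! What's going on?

Your fucosidase almost certainly contains some hexosaminidase, a known contaminant of bovine kidney preparations. G0 has two terminal GlcNAcs, and losing one and then both fits your shifts and the conserved area. Lots of enzyme, only 2 pmol of substrate and a whole weekend would let even a trace show.

For the next run, I'd do this:

1. Titrate the enzyme, using the datasheet amount and threefold and tenfold dilutions, for about 4 and 16 hours at 37 °C. Run G0F alongside G0 and choose the mildest condition that fully converts G0F while leaving G0 intact.
2. If you want confirmation, digest G0 briefly and to completion with hexosaminidase. The end product should coelute with your earliest peak, and an intermediate should run at or near the other. By MS, your products should be 203 and 406 Da lighter than G0.
3. If there is no clean window, change lot or use a recombinant fucosidase, checking that it removes core α1-6 fucose with your label attached.

Recheck any samples digested the same way, because losing one GlcNAc looks much like losing core fucose by GU alone. Your standard is fine, and is worth running against every new enzyme lot.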